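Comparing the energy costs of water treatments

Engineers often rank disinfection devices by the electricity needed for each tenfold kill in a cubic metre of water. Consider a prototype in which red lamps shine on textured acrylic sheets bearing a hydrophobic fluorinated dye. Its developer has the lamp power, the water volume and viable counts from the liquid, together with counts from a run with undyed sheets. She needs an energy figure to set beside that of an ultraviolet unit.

Energy per log is Pt/(VK), where P is power, t is time, V is volume and K is the log reduction due to photosensitization. Any underestimate of K makes the device look more expensive.

It is tempting to obtain K by subtracting the undyed run. Yet rough acrylic can collect many cells, while a fluorinated coating, although hydrophobic, may collect almost none. The subtraction then charges the prototype for a loss it never had. Wrongly deducting a loss of half the cells removes 0.3 log, which inflates the cost of a one-log treatment by about 40%.

Instead, run dyed and undyed sheets in light and darkness, in matched triplicates. Calculate L = log10(initial count / final count) and, assuming independent losses, use:

K = [L(dyed, lit) − L(dyed, dark)] − [L(undyed, lit) − L(undyed, dark)].

When the dyed dark loss is negligible and the undyed runs agree, K is essentially the whole observed reduction. Evidence for reduced adhesion covers only one strain and coating, so always measure that dark loss. If it is substantial, recover and plate attached cells and compare total survivors.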